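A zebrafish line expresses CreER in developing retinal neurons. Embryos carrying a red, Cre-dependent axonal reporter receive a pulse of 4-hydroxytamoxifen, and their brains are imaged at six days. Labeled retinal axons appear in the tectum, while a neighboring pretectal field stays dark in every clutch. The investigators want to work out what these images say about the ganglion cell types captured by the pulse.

Suppose N neurons supply a target. A fraction r recombines, a fraction e of those expresses the reporter, and a fraction d of the expressing cells has detectable axons. The expected visible input is

V = N × r × e × d.

The question concerns r, but darkness follows equally from r ≈ 0 or e × d ≈ 0. Both e and d can depend on cell type, so a bright tectum says little about pretectal visibility. More clutches merely measure the same product.

To separate the factors, first make r large. Use a broad, directly Cre-dependent nuclear reporter to find a pulse time that tags the pretectum-projecting cells, then test the red reporter at that time. Continued darkness implicates e × d.

Next, change the reporter to one at another locus, preserving the original driver, dose and timing. Pretectal axons traceable to labeled retinal cells, with local neurons excluded, establish that the pulse can capture that type.

Because loci can also differ in recombination efficiency, their ratio provides no general correction. Darkness supports a small r only once e × d is known to be adequate.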